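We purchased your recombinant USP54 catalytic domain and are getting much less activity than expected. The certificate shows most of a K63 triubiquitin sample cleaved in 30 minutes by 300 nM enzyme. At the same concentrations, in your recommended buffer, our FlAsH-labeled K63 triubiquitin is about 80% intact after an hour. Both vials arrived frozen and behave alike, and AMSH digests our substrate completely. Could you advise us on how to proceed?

We're sorry for the trouble. The likeliest cause is FlAsH, which impairs USP54 activity. AMSH is a metalloprotease that recognizes chains differently, so its activity doesn't exclude this. Residual ethanedithiol could also inhibit USP54, or a tag or ubiquitin mutation could weaken binding.

To check, please preincubate the enzyme with 5 mM fresh DTT for 15 minutes, then test unlabeled wild-type K63 triubiquitin, your substrate, and a mixture of both. Match the certificate's concentrations and temperature, sample at 0, 10, 30 and 60 minutes, and scan for fluorescence before staining for total protein.

1. If unlabeled chains are cleaved alone but not in the mixture, your preparation probably contains an inhibitor. You can desalt or repurify it, but this may not help, as it is unclear whether free or bound FlAsH is responsible.

2. If only unlabeled chains are cleaved in the mixture, the modification is interfering. Test your tagged chain without FlAsH to distinguish the dye from the tag or mutations.

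3. If everything is cleaved at a similar rate, oxidation or temperature was the likely cause, so keep these conditions.

4. If unlabeled chains alone are also cleaved poorly, the enzyme may be at fault, since both vials could share a lot or shipping problem. Send us the lot number, storage history and gel images so we can look into a replacement.

For a fluorescent substrate, we recommend rebuilding the chain with a single C-terminal cysteine on the proximal ubiquitin, labeling with TAMRA maleimide and checking it against unlabeled chains. Meanwhile, unlabeled chains will give you a rough rate. Adding more enzyme would only hide the interference.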